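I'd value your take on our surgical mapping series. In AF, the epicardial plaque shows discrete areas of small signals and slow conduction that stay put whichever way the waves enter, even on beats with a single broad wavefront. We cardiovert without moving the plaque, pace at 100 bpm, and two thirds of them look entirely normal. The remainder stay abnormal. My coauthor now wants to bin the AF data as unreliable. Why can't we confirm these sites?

Most likely, 100 bpm is too gentle a test. Poorly coupled or patchily fibrotic muscle can look normal at 600 ms yet lose voltage and conduct slowly at AF rates. Fixed locations and persistence under broad wavefronts argue against collision or direction artefacts, so keep the AF data.

The rate effect is less certain epicardially, so test it. In the next few patients, leave the plaque in place and pace at 600, 400, 300 and 250 ms, pressure permitting, then add extrastimuli down to refractoriness. Aim for 1:1 capture at 250 ms, as stopping short may miss sites. Use two perpendicular directions, since one can hide anisotropic slowing, and be ready to cardiovert again.

If the same sites deteriorate earlier and further than neighbouring tissue, you have functional (rate-dependent) substrate, with the fixed third probably its severe end. If they stay normal near AF cycle lengths, call them unconfirmed. Normal sites tested only at 100 bpm remain indeterminate.

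Meanwhile, check whether your existing signals worsen after shorter local intervals.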